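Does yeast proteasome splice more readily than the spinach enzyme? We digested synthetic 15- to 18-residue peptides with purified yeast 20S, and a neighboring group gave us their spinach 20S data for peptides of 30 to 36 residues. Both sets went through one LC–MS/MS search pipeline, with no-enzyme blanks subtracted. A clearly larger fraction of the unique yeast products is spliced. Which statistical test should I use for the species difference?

No test on those totals can separate species from substrate length. Products that retain a substrate end tend to be about half spliced, against roughly one in eight internal products. Short substrates yield proportionally more of the first kind, so identical enzymes could produce your pattern.

Mark each product as terminal if it includes the first or last substrate residue, checking both splice partners. Mark the rest internal and flag uncertain mappings. For each substrate, calculate the terminal spliced fraction T, the internal spliced fraction I, and the fraction w of products that are terminal. Your total equals wT + (1 − w)I. Plot all three against length, resampling whole substrates for intervals. If only w differs, you have no evidence for a species effect.

Before calculating, search undigested material for synthesis errors, particularly deletions, and remove products with matching junctions. These mimics emerge during digestion, so blanks miss them. Verify important products using an independent synthesis.

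My rough figures may not transfer to yeast or plants. Settle the question by giving both enzymes the same long substrates and comparing I at an early time point.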